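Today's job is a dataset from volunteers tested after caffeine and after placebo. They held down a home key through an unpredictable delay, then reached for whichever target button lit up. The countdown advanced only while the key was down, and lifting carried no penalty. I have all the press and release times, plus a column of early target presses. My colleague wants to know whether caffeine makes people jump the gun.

That column misses anyone who lifts a finger, reconsiders and puts it back. In rats, such unfinished responses are severalfold more common than finished ones and can uncover otherwise hidden effects. I'll therefore make quick pre-cue lifts and returns, with no target press, a main outcome beside early target presses. I'll calculate each per trial for every person and condition, then compare caffeine with placebo at predefined short and long delays, expecting any gap mostly at long ones. Transfer to people is uncertain, so I'll inspect lift durations for key bounce or tremor and report both outcomes.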